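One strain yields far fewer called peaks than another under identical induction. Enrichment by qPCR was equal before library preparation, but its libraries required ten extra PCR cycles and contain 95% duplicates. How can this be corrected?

Remake that strain's libraries. Equal qPCR enrichment followed by ten extra cycles and 95% duplicates means very few molecules reached amplification. Deeper sequencing or normalisation can't recover them, so the missing peaks aren't evidence of less binding.

The likeliest cause is too little starting DNA, since equal enrichment doesn't mean equal yield. Next come cleanup losses and poor ligation. Measure the leftover eluates by high sensitivity Qubit and check fragment sizes in the matching inputs.

If DNA is scarce, pool two to four IPs per biological replicate, aiming for 1 to 10 ng, or use a low input kit. If there is plenty, check that fragments are around 200 to 500 bp, repurify to remove inhibitors, and use fresh ligation reagents with adapters diluted to suit the input. Avoid tight size selection and overdried beads. Prepare a good sample from the other strain alongside: if that fails too, suspect reagents or handling.

Set the cycle number by qPCR on a little of the ligated material, expecting roughly 10 to 15, and check duplication with a shallow paired end run before committing.

If repeating is impossible, deduplicate both strains, downsample to matching unique fragment counts and compare only the strongest sites, treating absences as unresolved.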